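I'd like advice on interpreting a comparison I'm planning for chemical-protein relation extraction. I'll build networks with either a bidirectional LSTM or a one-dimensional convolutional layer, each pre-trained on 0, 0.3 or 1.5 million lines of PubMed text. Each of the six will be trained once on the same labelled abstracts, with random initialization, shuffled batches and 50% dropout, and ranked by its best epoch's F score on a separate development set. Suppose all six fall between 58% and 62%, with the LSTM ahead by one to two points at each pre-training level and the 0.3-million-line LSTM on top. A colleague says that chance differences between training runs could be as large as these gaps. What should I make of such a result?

Each network is trained only once, so you have no estimate of how much its score would move on a rerun. For neural relation extractors trained on modest labelled sets, initialization, batch order and dropout can readily shift F by roughly one or two points, which is the size of your gaps. Choosing the best epoch on the development set also rewards lucky peaks, and can favour whichever architecture fluctuates more.

The LSTM's three wins are mildly suggestive, but two equally good architectures would produce a clean sweep for one or the other a quarter of the time. The top position of the 0.3-million-line model is weaker evidence still, since it was picked as the best of six noisy scores. It does not show that further pre-training hurts.

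Your colleague is right. Report that all six scored 58–62% and that their ranking is unresolved. To settle it, run about five to ten seeds per configuration, choose epochs on the development set, and compare mean scores with confidence intervals on untouched test data.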